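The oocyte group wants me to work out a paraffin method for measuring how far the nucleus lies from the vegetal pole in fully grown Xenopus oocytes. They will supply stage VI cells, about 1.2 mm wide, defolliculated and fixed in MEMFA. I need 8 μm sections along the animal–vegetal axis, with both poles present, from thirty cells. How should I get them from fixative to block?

It is only one cell, which makes short baths tempting, but it is a cell filled with tightly stacked reserves. In material like that, the time needed to swap liquids may depend as much on packing as on width. If the swap is incomplete, the embedding medium cannot get in, and the interior has nothing to hold it together.

The reserves here are yolk platelets, largest on the vegetal side. I suspect that quick clearing would leave alcohol among them and keep out the wax. Losing that edge would either cost me the cell or make the measured distance too short.

The nearest guidance comes from yolky Xenopus blastulae and gastrulae, where overnight xylene is reported to give better sections, contrary to the usual advice on brittleness. Slow exchange is an unproven explanation, and I cannot assume that oocytes will benefit. I will take one spare batch through 24 hours in 70% ethanol and an hour each in absolute ethanol and isopropanol. Half will then get 30 minutes of xylene and half 12–16 hours, with one hour in wax at 65°C for both. I will count the fraction of intact sections per oocyte. If the long clearing keeps more vegetal yolk in place, all thirty will be cleared overnight.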